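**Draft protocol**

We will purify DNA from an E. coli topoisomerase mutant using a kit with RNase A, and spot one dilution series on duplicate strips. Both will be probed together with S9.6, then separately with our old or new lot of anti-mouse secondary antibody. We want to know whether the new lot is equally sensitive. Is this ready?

**Comments**

The readout sums everything bound, which usually inflates any one component. Double-stranded RNA can survive the kit and bind S9.6, even mimicking rescue by RNase HI. Hybrid measurements therefore require RNase III and count only what RNase H removes.

That RNA may well be present, but you are comparing secondaries. They detect S9.6 whatever it sits on, and both strips carry the same material, so the answer cannot change. Proceed as drafted.

1. Spot identical series and probe both in one S9.6 bath.
2. Apply the two lots at the same dilution.
3. Image the strips together below saturation.
4. Compare intensities and the faintest visible spots.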